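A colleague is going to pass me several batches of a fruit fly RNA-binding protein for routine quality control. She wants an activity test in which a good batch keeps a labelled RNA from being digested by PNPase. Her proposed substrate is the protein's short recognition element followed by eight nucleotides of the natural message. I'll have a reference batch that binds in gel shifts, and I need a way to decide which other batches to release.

Start with an RNA that ends 0–1 nt after the element, and test it beside her substrate using the reference batch. My reason is that PNPase can chew through a short, tailed site that a protein does bind. If that happens here, I could throw away good protein. Trimming has a mixed record across labs, so the paired digest should choose my substrate.

I'll quantify intact RNA on a 20% denaturing gel. Every batch needs its own lane without PNPase, since nuclease contamination may vary between preparations. I'll also run equal-mass BSA in place of protein, plus a nonbinding RNA, and retune the digestion if RNA persists in either.

If the reference protects only the trimmed RNA, that becomes our substrate. If hers survives or gives a protein-dependent fragment, we keep hers. If neither works, I'll judge batches by gel shift while trying less enzyme or Dis3. Once the reference gives specific protection, I'll run it with every new batch and release those that match it.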